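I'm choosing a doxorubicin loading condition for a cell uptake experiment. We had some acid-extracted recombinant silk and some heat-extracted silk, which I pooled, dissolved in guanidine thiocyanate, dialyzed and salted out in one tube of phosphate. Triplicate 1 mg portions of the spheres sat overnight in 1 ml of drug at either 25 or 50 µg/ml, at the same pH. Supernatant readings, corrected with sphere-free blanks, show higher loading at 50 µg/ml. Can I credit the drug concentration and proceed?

Every portion came from one pooled stock and one batch of spheres. Purification history matters when separately processed stocks are assembled separately, since acid-extracted silk that skips guanidine can yield more negative particles with higher loading. Your groups share their entire history, so it cannot explain their difference.

Yes, attribute the gain to drug concentration. Calculate each tube's loading as the blank-corrected concentration decrease times volume over sphere mass, and report the mean and spread. Provided the gain exceeds replicate scatter, use 50 µg/ml for the larger payload.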